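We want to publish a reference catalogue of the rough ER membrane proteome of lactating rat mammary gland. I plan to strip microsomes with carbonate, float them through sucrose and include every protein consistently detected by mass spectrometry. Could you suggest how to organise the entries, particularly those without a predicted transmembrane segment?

Change the extraction first. Carbonate leaves some luminal β-casein in these microsomes, and it can float, so soluble contents could enter your catalogue. Instead, extract for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin, plus protease inhibitors. Pellet, wash and float the membranes. Verify that calnexin rises and that both β-casein and protein disulfide isomerase are released. Then list anchorless proteins enriched in the floating fractions as membrane-associated, separately from predicted integral proteins.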